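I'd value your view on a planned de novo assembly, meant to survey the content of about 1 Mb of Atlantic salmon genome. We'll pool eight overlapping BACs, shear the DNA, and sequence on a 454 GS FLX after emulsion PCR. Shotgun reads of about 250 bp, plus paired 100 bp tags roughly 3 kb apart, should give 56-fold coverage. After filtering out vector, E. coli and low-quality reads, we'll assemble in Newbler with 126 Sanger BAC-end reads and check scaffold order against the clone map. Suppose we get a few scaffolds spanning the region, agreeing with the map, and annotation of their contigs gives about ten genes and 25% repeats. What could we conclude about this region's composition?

Let's follow the DNA and ask what each step selects. Growth in E. coli can delete unstable repeats, shearing and emulsion PCR can underrepresent extreme base composition, and quality filtering removes some homopolymer-rich reads. Vector screening trims a little at the junctions. With map agreement and 56-fold coverage, these losses are probably small, although homopolymer errors can make intact genes look frameshifted.

Assembly is much more selective. Salmon carries abundant, similar transposon copies, including Tc1-like elements around 1.5 kb long. A 250 bp read from inside one often cannot be assigned to its copy, however deeply we sequence. Newbler breaks contigs there, collapsing copies or leaving them unplaced. Our 3 kb pairs then step across the break, giving correctly ordered scaffolds with repeats replaced by Ns. The clone map checks that order without telling us what is in the gaps.

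How much would it matter? As a rough illustration, if gaps cover 10–20% of the region and are mostly repeat, our 25% becomes about 32–40%. That is plausible in a genome that is roughly half repetitive, and an incomplete repeat library would lower our count further.

So we can conclude that the region holds about ten recognisable genes, some perhaps fragmented, and that the assembled contigs are 25% repeat. The region itself is probably appreciably more repetitive, and we shouldn't call it repeat-poor. We should total the gaps, look for excess depth marking collapsed copies, and repeat-mask the unassembled reads, allowing for BAC overlaps and uneven pooling. Long reads across the gaps would settle the figure.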